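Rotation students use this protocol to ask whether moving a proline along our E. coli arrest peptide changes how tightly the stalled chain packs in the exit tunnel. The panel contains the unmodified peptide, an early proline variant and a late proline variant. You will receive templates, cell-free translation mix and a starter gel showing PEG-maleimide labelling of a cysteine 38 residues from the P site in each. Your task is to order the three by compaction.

1. Do not rank the starter lanes. Their cysteines are probably exposed, and exposed labelling varies by construct. A stretched chain can label less than a compact one and so look more buried.
2. Build single-cysteine versions at distances of 20, 25, 30, 35, 40 and 45 residues. Widen the range if necessary, since every construct needs both a floor and a plateau.
3. Treat isolated complexes with 1 mM of 5 kDa PEG-maleimide on ice for two hours, then quench and precipitate peptidyl-tRNA. Identical handling keeps the lanes comparable.
4. Subtract background, compute shifted/(shifted + unshifted), and divide by the same construct's plateau. This step matters most, because it separates tunnel protection from generally poor labelling.
5. Rank by the interval where that ratio crosses 0.5. Compact chains cross farther from the P site because more residues fit inside.
6. Include compact and extended references, because boundaries may differ between peptides.
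7. Check that protected sites gain label after RNase treatment, to confirm that the ribosome was shielding them.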